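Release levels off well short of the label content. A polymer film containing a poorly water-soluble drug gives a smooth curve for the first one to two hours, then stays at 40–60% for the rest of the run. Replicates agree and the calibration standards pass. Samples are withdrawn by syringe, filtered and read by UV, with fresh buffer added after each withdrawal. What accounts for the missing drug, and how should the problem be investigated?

Most likely the medium has saturated and the missing drug is undissolved, either in the film or as particles caught by the filter. The next candidates are drug trapped in the swollen polymer, adsorption during sampling, and a film that contains less than its label. Agreeing replicates and passing standards exclude none of these.

Check the arithmetic first. Each withdrawal removes drug, so add the amounts in all earlier samples to the amount now in the vessel. With large samples, omitting this can create a plateau by itself.

The quickest experiment is to move a plateaued film into fresh medium, or double the volume if it has disintegrated. Renewed release points to saturation. Confirm by shaking excess crystalline drug in the medium for 24 to 48 hours at test temperature. The vessel should dissolve at least three times the dose. If it can't, use more medium, a smaller piece or a surfactant, such as 0.5% SDS (in sodium buffer, as potassium precipitates it) or polysorbate 80.

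If release doesn't resume, extract unused and spent films in a good solvent, and rinse the vessel and filters with it. Low content in unused films means losses or settling during casting, so fix the mixing and calculate against assayed content. Drug remaining in spent films despite sink conditions means entrapment or crystallisation, which polarised microscopy or XRD can distinguish. Entrapment calls for a thinner film, lower-viscosity polymer or pore former, and crystallisation for lower loading or an inhibitor such as PVP.

Test sampling losses by passing a known solution through the same syringe and filter, since standards usually skip that step. If recovery is below about 98%, discard the first few millilitres, try hydrophilic PTFE or centrifuge instead.

If the total still falls short of about 90%, incubate a known solution for the full run to check for degradation. Use HPLC for this, because UV can confuse the drug with its breakdown products.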